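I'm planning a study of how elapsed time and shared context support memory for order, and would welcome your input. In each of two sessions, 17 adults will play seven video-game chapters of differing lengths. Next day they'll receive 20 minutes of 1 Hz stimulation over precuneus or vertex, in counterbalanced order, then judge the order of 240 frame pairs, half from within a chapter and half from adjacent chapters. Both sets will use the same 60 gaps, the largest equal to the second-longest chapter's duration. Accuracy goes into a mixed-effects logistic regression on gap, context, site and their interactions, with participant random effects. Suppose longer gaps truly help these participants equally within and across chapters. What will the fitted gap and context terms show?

Using the same 60 gaps in both sets keeps gap independent of context, and 17 people doing 480 trials each give you about 8,000 judgements to estimate them from.

The very longest within-chapter pairs must come from the two longest chapters, near their beginnings and ends, which made me wonder about chapter memorability or primacy steepening that slope. However, this restriction is tight only at the top of the range, and the slope draws on all 60 gaps. Those chapters also supply shorter and across-chapter pairs, and a longer chapter gives no extra exposure to any particular moment. Substantial distortion would need those few pairs to be much easier than their gaps predict, and nothing here suggests that they are.

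You should therefore see a positive gap coefficient, with similar slopes on the log-odds scale and a gap-by-context interaction near zero, within sampling error. With gap centred, the context term will show any overall advantage of one pair type, which equal slopes leave free to be positive, negative or absent.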